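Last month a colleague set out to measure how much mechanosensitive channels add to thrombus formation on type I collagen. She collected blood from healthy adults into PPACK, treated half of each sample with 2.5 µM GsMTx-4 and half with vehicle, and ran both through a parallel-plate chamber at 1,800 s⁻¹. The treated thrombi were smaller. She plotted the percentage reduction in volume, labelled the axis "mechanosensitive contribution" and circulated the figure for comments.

**Review.** The perfusions look sound, but the axis claims more than they show. Besides acting on mechanosensitive channels, this concentration of GsMTx-4 diminishes calcium responses through P2X1 by approximately 40%. That receptor can be ignored in washed platelets without apyrase, provided α,β-methylene ATP evokes nothing. In her whole blood, however, ectonucleotidases keep it working, and it adds to thrombus growth. Her percentage may consequently be too high.

The most important revision is to test the peptide against a background in which P2X1 is fully inhibited.

She should begin at the fluorimeter, with Fura-2-loaded washed platelets, external calcium and 0.32 U/mL apyrase to protect the receptor from desensitisation. Adding 1 µM NF449 must wipe out the rise evoked by 10 µM α,β-methylene ATP. Her own GsMTx-4 stock belongs in this assay too, since information on the size of its interference is sparse.

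Next she should repeat the perfusions with four solvent-matched aliquots from every donor: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and both agents (NG). Half a minute of peptide pretreatment will do.

The new figure should show each donor's 100 × (1 − NG/N), which is the reduction among thrombi formed without P2X1. A second panel should show 100 × (N − NG)/C, clearly marked as a share of untreated volume. She should resist calling the change from her original percentage the off-target effect. The pathways can overlap, and there is less thrombus available to lose after NF449.

Finding NG smaller than N would demonstrate action beyond P2X1. Finding N no smaller than C should prompt checks on the antagonist and on receptor desensitisation. I would also ask for collagen-induced aggregation in stirred suspensions, which a shear-dependent effect should leave intact.

Finally, the axis should read "P2X1-independent, GsMTx-4-sensitive component". Without genetic work, the legend can offer Piezo1 only as the leading candidate.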